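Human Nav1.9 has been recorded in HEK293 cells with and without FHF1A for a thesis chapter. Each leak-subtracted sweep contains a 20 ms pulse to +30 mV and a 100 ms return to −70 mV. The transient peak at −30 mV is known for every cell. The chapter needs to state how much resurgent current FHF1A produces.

Once the tail fades, inward current is the sum F(t) + W(t). The FHF-mediated resurgent term, F, peaks near 2 ms and decays. W, probably window current, needs no FHF and rises over tens of milliseconds without decaying.

Early current therefore approximates F, and late current approximates W. An unrestricted maximum may return W, while early minus late removes W's growth from F.

Hence, use FHF-free traces to fix the gap between tail and slow rise, and compute 100 × (inward maximum within that gap)/(transient peak). Report late current separately, without subtracting it.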